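A fly anatomist would naturally assume that a branching pattern seen in brain after brain is normal. Yet I read that a genetic line used to label neurons can apparently shorten their branches, possibly through toxicity. More specimens just repeat the distortion. I take from this that a method can reproducibly change its subject.

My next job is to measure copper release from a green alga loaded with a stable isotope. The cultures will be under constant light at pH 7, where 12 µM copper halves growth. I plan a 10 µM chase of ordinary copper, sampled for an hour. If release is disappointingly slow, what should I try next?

Each replicate would share an addition that enters living cells. Anything that impairs its subject can make low function look natural, however well replicates agree. My chase corresponds to the fly's labeling line, and sluggish release to the short branches, so I might underrate this alga's exporters.

Adding more is tempting, but the chase is already a nearly half-inhibitory dose. In sensitive bacteria, zinc chases that strong can slow tracer loss, probably by overloading the cells. For algal copper, that is only a suspicion.

I will try 1 and 3 µM beside 10 µM, keeping a large excess over external tracer, and measure total cellular copper before and after. If the strongest chase piles up copper while releasing label more slowly, I will use a weaker one.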